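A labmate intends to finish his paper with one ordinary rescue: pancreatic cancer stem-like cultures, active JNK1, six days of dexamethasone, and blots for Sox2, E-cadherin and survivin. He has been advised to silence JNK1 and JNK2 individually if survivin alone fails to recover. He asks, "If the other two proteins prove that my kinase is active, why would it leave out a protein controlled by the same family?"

It leaves survivin out because the isoforms have different jobs in these cells. Sox2 and E-cadherin depend mainly on JNK1, and survivin depends mainly on JNK2. Dexamethasone suppresses the family, and his construct gives back only JNK1. The stemness markers are therefore protected while survivin still falls. His rescue is valid for the proteins it restores, but it cannot support a sentence calling survivin JNK-independent.

The advice is sound. He should transfect parallel cultures with siRNA against JNK1, siRNA against JNK2 and a nontargeting control, then blot all three outputs and both isoforms. Keeping the rescued proteins on the blot lets readers see both halves of the division.

What remains unsettled is whether dexamethasone lowers survivin through JNK2 itself. The phosphatase involved, MKP-1, also dephosphorylates ERK and p38, so JNK2 could maintain resting survivin while the steroid lowers it through one of those.

He should add the knockdown panel to the paper and, once survivin follows JNK2 as expected, try active JNK2 during dexamethasone treatment as his next rescue.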